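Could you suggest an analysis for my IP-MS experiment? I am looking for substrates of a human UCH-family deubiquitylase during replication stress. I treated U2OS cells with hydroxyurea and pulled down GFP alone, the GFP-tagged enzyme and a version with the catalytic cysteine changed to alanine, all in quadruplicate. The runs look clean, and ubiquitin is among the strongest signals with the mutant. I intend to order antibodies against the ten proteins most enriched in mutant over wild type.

That strong ubiquitin signal could be free ubiquitin plugging your mutant and keeping substrates out. Before ordering, test wild type against GFP and mutant against GFP separately, at twofold enrichment and a 5% false discovery rate. Keep hits from either list, including proteins found only with wild type, which your ranking would discard.

Plugging is an inference from limited evidence, so blot your eluates for ubiquitin. Strong mutant-specific bands at 8–17 kDa mean that reproducible wild-type-only binders deserve your first antibodies. A high-molecular-weight smear supports pursuing the mutant-enriched proteins.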